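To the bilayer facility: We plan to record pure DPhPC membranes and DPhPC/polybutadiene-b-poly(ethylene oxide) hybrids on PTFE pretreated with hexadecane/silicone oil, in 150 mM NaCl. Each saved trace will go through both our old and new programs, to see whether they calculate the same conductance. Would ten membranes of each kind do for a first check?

Electrode drift between sessions needn't concern you, since both programs receive the same files.

More interesting is that two materials get one preparation. A shared treatment can handicap whichever it suits less, so that ranking them misleads. Here it may well affect the currents: these hybrids are reported to leak with hexadecane/silicone oil and seal with hexadecane alone, while DPhPC accepts either.

But you are comparing programs. Whatever current a membrane passes, both must turn it into the same number, and a leak cannot excuse a disagreement.

Keep your pretreatment and book the twenty membranes. Give both programs identical steady stretches at 0 and 100 mV, calculate G = [I(V) − I(0)]/V, and examine the difference between their answers trace by trace.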